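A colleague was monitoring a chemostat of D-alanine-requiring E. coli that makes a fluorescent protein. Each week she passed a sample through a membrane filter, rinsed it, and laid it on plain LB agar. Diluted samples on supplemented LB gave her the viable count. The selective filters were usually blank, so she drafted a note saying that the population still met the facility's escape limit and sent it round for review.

The sampling schedule is sensible, but the conclusion is premature. A membrane collects cells without shielding them from osmotic stress. Escapees with poorly built walls may burst on a filter over LB, just as on a spread plate, and repeating that test weekly cannot expose the loss.

She should divide each sample between filters on LB and filters on protective agar. That agar is an equal-volume mixture of 75 g/L brain-heart infusion with 20 g/L agar and 200 g/L sucrose with 10 mM magnesium sulfate, autoclaved separately. She should avoid rinsing with water. Each medium needs its own viable count with 200 µg/mL D-alanine.

Filters should stay at 37°C until no new colonies appear. Colonies from protective agar must be confirmed on unsupplemented protective agar. She can then divide confirmed colonies by viable cells filtered and compare the higher frequency with the limit. Blank filters give a 95% upper bound of three divided by cells filtered.

A roughly tenfold undercount is plausible, although evidence covers few strains. For now, her note should say that only LB was tested and escape may be higher.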